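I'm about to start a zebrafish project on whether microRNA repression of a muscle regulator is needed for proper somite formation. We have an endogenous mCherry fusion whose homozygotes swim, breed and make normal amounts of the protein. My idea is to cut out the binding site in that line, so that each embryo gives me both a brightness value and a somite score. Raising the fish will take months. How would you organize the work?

Create the identical deletion in untagged fish at the same time. The mCherry could reduce activity slightly without affecting health or abundance, leaving even bright embryos below the threshold for somite defects. You would then wrongly dismiss the site.

Use stage-matched tagged embryos to quantify derepression, and let untagged embryos decide the phenotype, comparing each mutant with its own parent line. Grade somites in all four groups and verify similar transcript changes by RT-qPCR. Nobody knows how often tags hide defects, but if a moderate allele behaves alike in both backgrounds, your single-embryo design becomes reasonable.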